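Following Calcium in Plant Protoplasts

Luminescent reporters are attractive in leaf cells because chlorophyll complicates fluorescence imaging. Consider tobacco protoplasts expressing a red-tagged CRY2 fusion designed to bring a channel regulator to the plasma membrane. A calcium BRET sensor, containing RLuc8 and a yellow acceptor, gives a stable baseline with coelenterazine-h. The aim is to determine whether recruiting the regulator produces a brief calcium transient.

A convincing transient can come from the reporter itself. Illumination close to 440 nm, the usual region for exciting CRY2, can suppress RLuc8/coelenterazine-h luminescence. Because the loss is greater in cyan, the yellow/cyan ratio jumps and then subsides within about two minutes, much as a calcium signal might.

Excite CRY2 on the long-wavelength side of its spectrum instead. Use a narrow 490 nm band for about 100 ms, with 55 µW/cm² as a starting irradiance. Locate protoplasts through the red tag, and choose the weakest exposure that reproducibly relocates it to the membrane.

These conditions derive from mammalian cells and need verification in plants. Expose protoplasts lacking the CRY2 fusion to the identical flash, with sensor and substrate present, and look for an unchanged ratio. Unlit samples cannot provide this assurance, nor can inspection of cyan alone, since a true increase in transfer also lowers it. If the control responds, remember that plants have blue-light receptors of their own. Flashing protoplasts that express RLuc8 alone helps separate luciferase dimming from a native calcium response.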